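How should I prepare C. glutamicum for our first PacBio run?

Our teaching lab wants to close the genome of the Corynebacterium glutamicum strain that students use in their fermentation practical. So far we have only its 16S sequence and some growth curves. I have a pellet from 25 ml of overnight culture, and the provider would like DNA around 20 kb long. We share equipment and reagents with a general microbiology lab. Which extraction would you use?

Best answer: Long reads need long molecules, but this species resists detergents, and beating it open breaks its DNA. Borrow some Zymolyase, which supplies protease alongside its yeast-specific activity.

Suspend your pellet in 2 ml of SDS, Triton X-100 and Tween-80 (2% each), DTT (5 mM), NaCl (250 mM), EDTA (2 mM) and RNase A (1 mg/ml), including 30 units of Zymolyase 100T. Give it 30 minutes at 50°C, then 3 hours at 37°C. Gently phenol-chloroform extract and precipitate. Experience with this is limited, so look for roughly 20 kb on a gel before shipping.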